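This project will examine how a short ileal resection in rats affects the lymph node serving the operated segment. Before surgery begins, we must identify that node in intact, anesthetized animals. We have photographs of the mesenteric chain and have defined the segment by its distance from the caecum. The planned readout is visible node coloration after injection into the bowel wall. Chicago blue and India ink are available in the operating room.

**Tracer selection.** Our first candidate will be black Chinese calligraphy ink (AMI). In the mouse intestinal subserosa, it remains localized and colors the draining node within seconds. Chicago blue and Evans blue at 2% disperse too widely for clean assignment, while India ink and graphite remain at the site without visible drainage. Our stocked tracers could therefore implicate too many nodes or none.

**Qualification in rats.** This ranking is qualitative, comes from mice and covers one brand of each ink. We will therefore pilot the ink as supplied in rat ileum, beginning with the mouse volume of 10 µl. Acceptance requires a compact deposit and darkening of both a lymphatic and a node within one minute. Any volume adjustment will be fixed before mapping.

**Acquisition.** The operator will expose the nodes and begin video recording. A 29G needle will enter the subserosa horizontally, bevel upward, to deliver the ink. A small pocket will confirm that the lumen was avoided. The operator will trace the filled vessel and photograph the field at one minute.

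**Interpretation.** A node will be assigned only when a stained lymphatic connects it to a compact deposit. Injections without a pocket will count as technical failures. Good pockets without drainage will prompt a change of ink before we question technique or anatomy, and will not be scored as absent drainage. Mouse ileum drains to the most distal of four small-intestinal nodes, but we will use that pattern only for orientation and record rat nodes by their own landmarks.

**Confirmation.** Separate rats will receive fluorescent antigen at the same location. After 24 hours, each node will undergo flow cytometry individually, because pooling dilutes the signal. We will accept the map if labeled dendritic cells are confined to the assigned nodes, and resolve any disagreement before starting resections.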